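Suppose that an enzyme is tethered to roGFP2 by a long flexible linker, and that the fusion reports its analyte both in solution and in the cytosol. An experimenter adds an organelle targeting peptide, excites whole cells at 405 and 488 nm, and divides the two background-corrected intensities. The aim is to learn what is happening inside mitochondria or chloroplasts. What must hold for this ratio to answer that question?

Intensities from the two compartments add, so

R = f × R(organelle) + (1 − f) × R(cytosol),

where f is the organelle's share of the 488 nm-excited signal. We need f near one, yet earlier validation never tested it. A 45-residue flexible linker can leave f near zero despite the targeting peptide, whereas 30 residues can permit import without weakening sensing. Therefore, shorten to about 30 before changing peptide or linker composition. Because the evidence covers only one sensor, image both lengths against an organelle marker, and keep one that localizes and still senses.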